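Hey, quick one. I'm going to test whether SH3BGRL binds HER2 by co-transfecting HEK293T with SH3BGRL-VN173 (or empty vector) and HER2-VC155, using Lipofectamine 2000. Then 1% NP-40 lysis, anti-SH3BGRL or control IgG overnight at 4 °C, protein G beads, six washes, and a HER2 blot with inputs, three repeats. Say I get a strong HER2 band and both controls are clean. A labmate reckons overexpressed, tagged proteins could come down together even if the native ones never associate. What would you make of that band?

Co-immunoprecipitation was developed for native complexes and is routinely extended to proteins with small, inert tags. It relies on the partners being held together only by their own affinity, so that chance encounters come apart during lysis and washing. These constructs lack that property. VN173 and VC155 are complementary fragments of Venus, which fold together into an essentially irreversible unit that survives 1% NP-40 and six washes.

The fragments can assemble without a specific interaction between their partners, particularly at HEK293T expression levels. SH3BGRL is cytosolic, and a C-terminal tag on HER2 faces the cytosol, so the halves have ample opportunity to meet. Each assembly tethers HER2 to the antibody's target, and these complexes accumulate throughout expression. That could readily supply a strong band by itself. Overexpression alone would warrant only the usual caution, but here it feeds a trap.

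The controls cannot expose this. IgG tests sticking to antibody and beads, while empty vector tests whether HER2 comes down without the bait. Even if that vector expresses free VN173, anti-SH3BGRL would not capture it. Both would be clean whether the link was real binding or reassembled Venus.

The labmate is therefore right: the band is expected even without native binding and does not establish an interaction. The experiment should be repeated with non-complementing tags such as FLAG and HA, or with one partner untagged, followed by reciprocal endogenous co-immunoprecipitation in a HER2-rich line expressing SH3BGRL. An unrelated cytosolic VN173 fusion, expressed at a matched level and itself immunoprecipitated, would show how much HER2 the tags alone recover.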